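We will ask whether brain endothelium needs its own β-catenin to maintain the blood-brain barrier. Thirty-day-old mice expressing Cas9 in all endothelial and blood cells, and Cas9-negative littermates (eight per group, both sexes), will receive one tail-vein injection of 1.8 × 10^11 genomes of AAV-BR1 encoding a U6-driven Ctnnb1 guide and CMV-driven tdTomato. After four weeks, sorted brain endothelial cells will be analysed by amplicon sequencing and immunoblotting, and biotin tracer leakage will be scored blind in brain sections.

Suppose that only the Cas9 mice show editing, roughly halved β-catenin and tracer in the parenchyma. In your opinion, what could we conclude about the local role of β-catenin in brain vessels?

I'll start by following the virus from the tail vein. It passes through the lungs and circulates everywhere, so could it edit Cas9-expressing cells outside the brain and open the barrier indirectly? That would take enough peripheral editing to cause something like liver failure or systemic inflammation. BR1 strongly favours CNS endothelium, with limited lung transduction, and this is an ordinary dose. Most peripheral vessels also depend far less on β-catenin signalling, so I find that explanation unlikely. Some neurons will take up the virus and turn red, but they lack Cas9, while blood cells have Cas9 but should receive little guide.

Inside brain endothelium, the guide produces frameshifts and some in-frame changes, while other cells escape editing. Sorting and lysis pool them all, so I wonder what halved protein represents. It probably reflects a mixture of null, partly edited and normal cells, with the sickest perhaps lost during dissociation. That limits what I can say about dosage, but it doesn't weaken the evidence for a requirement.

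Then I follow the tracer, which should stay within vessels wherever the barrier is intact. Could viral toxicity or perfusion push it out? The littermates receive the same capsid, tdTomato and handling, yet stay tight. They don't share Cas9 expression or DNA cutting, but Cas9 is generally well tolerated, and a break at one locus is unlikely to open vessels.

I would conclude that brain endothelial cells need their own β-catenin to maintain the barrier in juvenile to young adult mice, and that mosaic loss is enough to cause leakage. I wouldn't infer that halving the protein in each cell suffices, or whether its transcriptional or junctional role is responsible. Finding leaks around β-catenin-negative segments, with little editing in lung and liver endothelium, would reinforce an already reasonable local interpretation.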